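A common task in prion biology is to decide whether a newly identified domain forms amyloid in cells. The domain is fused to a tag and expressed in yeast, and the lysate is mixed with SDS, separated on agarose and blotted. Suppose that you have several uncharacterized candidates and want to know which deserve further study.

A smear appears when polymers both survive sample preparation and enter the gel. Heating can change either step. Boiling dissolves Saccharomyces cerevisiae Sup35 polymers, whereas Ogataea methanolica Sup35N-YFP polymers made in S. cerevisiae partly survive it and enter only afterward. Your candidates might resemble either.

Split each lysate in loading buffer. Keep half at room temperature for 7 minutes and boil half for 7 minutes. A practical rule accepts a smear in either lane, without demanding collapse to monomer. Pursue smear-forming candidates whose cellular assemblies both bind thioflavin T and resist 1,6-hexanediol.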